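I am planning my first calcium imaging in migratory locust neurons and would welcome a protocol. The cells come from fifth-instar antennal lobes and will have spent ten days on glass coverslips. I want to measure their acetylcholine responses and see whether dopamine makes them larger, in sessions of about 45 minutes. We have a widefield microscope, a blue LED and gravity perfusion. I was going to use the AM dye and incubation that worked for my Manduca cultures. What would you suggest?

Your most important decision is the indicator, and I would start with Cal-520 AM. Several widely used AM dyes are rapidly sequestered and extruded by cultured locust neurons. Your Manduca method could therefore leave little cytosolic signal, and continuing loss could hide any enhancement by dopamine. No later correction would rescue those recordings.

1. Rinse the coverslips for 10 minutes in L15 containing 10 mM HEPES, pH 7.3. Incubate in the same medium with 8 µM Cal-520 AM at 30 °C for 90 minutes.

2. Rehearse the full 45 minutes. Fluorescence should remain smooth and stable. Granules point to sequestration, while fading outside the illuminated area points to dye leaving. Include your old dye if you want to keep it, since the failures rest on one group's qualitative observations.

3. Expose some coverslips to 5 µM calcimycin at the outset and others at the end. As an ionophore, it tests the dye independently of receptors. Proceed only if both respond strongly. Otherwise, adjust loading or cut the session, with intracellular injection as your fallback.

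4. Keep perfusion running and the LED low. Try 475 nm, 4 × 4 binning and one 500 ms frame every 2 seconds.

5. Replace acetylcholine with carbachol, which resists the acetylcholinesterase on most of these cells. Watch spontaneous activity for 10 minutes, then give 1-minute pulses of 10 µM, each followed by a 9-minute wash. Add dopamine for the middle pulse of three. Vehicle controls should give comparable peaks that fall back to rest.

6. Close each run with calcimycin. From background-subtracted frames, obtain ΔF/F = (F − F₀)/F₀, taking F₀ before treatment. Report 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F), and compare dopamine with vehicle.

Results beyond roughly 110% can signal damage, but because you are looking for potentiation, examine those cells before deciding whether to exclude them.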